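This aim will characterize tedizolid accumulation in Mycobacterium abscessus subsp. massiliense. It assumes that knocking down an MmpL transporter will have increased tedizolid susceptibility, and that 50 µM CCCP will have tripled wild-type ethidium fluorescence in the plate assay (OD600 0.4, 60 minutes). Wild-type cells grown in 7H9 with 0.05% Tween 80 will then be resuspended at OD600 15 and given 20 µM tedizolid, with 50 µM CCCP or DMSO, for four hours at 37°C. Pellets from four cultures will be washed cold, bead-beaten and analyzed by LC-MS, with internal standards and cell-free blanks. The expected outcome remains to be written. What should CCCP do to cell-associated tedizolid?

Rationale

The knockdown phenotype and the ethidium response together suggest that collapsing the proton gradient should increase tedizolid retention. Carrying that expectation across requires CCCP to be similarly effective in both assays. Its nominal concentration is unchanged, but cell density rises from OD600 0.4 to 15, leaving nearly forty times less uncoupler per cell.

This matters because CCCP is lipophilic and mycobacteria are unusually rich in lipid. OD600 15 represents roughly 5 mg of dry mass per millilitre, including perhaps 1 to 2 mg of lipid. For an assumed partition coefficient between one thousand and ten thousand, most CCCP remains free in the dilute plate assay, whereas only about 2 to 25 µM remains free in the dense suspension. Loading of the plasma membrane falls accordingly, with much of the compound held in the outer envelope. Respiration may compensate for the smaller proton leak, keeping the pumps supplied. If the dense suspension instead runs short of oxygen, the DMSO control also loses energy, which again narrows the contrast.

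Analytical sensitivity is unlikely to be limiting, since even a few microlitres of cell water at 20 µM hold tens of picomoles, ample for LC-MS. Cold washing may lose some drug, but should remove a broadly similar fraction from both arms. The genetic evidence does not force an increase either, because MmpL proteins commonly export envelope lipids, and their depletion can sensitize cells to a drug they never transport.

The expected outcome is therefore little or no change in cell-associated tedizolid, with a CCCP-to-DMSO ratio near one and well short of the ethidium tripling. Confidence is moderate, as the partitioning is estimated and partial uncoupling remains possible. A flat result should count against proton-driven efflux only if CCCP is shown to depolarize cells in the actual OD600 15 suspension over the four-hour incubation.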